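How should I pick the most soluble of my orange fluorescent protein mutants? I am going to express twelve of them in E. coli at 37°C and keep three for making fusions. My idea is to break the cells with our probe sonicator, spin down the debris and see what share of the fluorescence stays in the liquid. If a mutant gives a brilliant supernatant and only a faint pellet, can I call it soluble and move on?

You could end up keeping a mutant that is mostly aggregated. A fluorescent protein can glow strongly while insoluble, and experience at the bench is that sonication can leave more of that material in the supernatant. The size of the effect is uncertain and labs get different results, so build in a check.

I would screen with B-PER detergent and no sonication. It is workable, although it hasn't been shown to be better.

1. Grow replicates with the same temperature, maturation time and freezing history. Include an empty vector and mEGFP as a soluble control.
2. Add 4 mL of B-PER per gram of wet cells, vortex gently until resuspended, and rock for 15 minutes.
3. Keep some total lysate, and spin the remainder above 20,000 × g for 10 minutes.
4. Take off the supernatant, and bring the pellet to the same volume in B-PER.
5. Read supernatant (S) and pellet (P) in the linear range, subtracting background. Calculate S/(S + P), and make sure S + P is close to the total.
6. Run the fractions on SDS-PAGE to catch dark, misfolded protein.

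Unbroken cells also make a glowing pellet. If mEGFP extracts badly, improve lysis for every sample, for instance with a freeze and thaw.

Before you drop any mutant, halve cultures of a few of them and the control. Sonicate one half, give the other B-PER, and spin them identically. If the fractions agree, either method will serve. If a mutant gains from sonication, run both supernatants on a size-exclusion column. Extra fluorescent aggregates favor B-PER, whereas extra protein of normal size suggests that the detergent is under-extracting.

Count gaps smaller than your replicate scatter as ties. Even a good detergent extract can contain large aggregates, so commit to your three only after confirming them by size exclusion.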